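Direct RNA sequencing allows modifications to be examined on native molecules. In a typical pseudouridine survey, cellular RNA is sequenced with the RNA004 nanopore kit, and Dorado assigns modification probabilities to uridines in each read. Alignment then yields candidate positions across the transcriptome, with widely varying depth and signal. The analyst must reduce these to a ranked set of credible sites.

Credibility depends on how far the signal exceeds the background of its sequence context. Measure that background by processing unmodified in vitro transcripts with the sample's model and thresholds, and tabulating false calls for every 9-mer.

Next, discard genomic variants and require a depth of 20 valid reads, defined as reference matches with a modified or canonical classification. Adjusted occupancy is the proportion of valid reads called modified, less the false-positive rate of the 9-mer centred on the site. Accept values of 20% or above and sort by them. Treat sites with thin coverage, low-complexity surroundings or another putative modification within five bases as uncertain. The highest confidence grade requires outside corroboration, for example chemical mapping in the same cell type.

U-to-C miscalling plays no part in the score. Although it revealed pseudouridine under RNA002, RNA004 largely eliminates it, and a mismatch requirement rejects genuine sites. Counting C calls as modified also admits variants and alignment errors.

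Because reports from different groups conflict, confirm this behaviour locally with synthetic oligonucleotides made with and without the modification.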